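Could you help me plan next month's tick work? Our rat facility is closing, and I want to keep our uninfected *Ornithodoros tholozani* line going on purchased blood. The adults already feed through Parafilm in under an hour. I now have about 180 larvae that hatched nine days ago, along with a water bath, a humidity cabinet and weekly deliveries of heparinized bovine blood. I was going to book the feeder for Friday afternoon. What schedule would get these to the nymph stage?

Cancel Friday's booking and plan to put the larvae directly into blood overnight. Success with your adults is a poor guide here, because the larvae appear too small to attach and feed through film. Submerged in a little blood, they can survive and engorge.

For now, keep them at 25°C and 80% relative humidity without light. Your working window is days 14–32 after hatching, so it opens in five days. Confirm that the blood is PCR-negative for *Borrelia* and will be no older than a week when used.

On day 14, set up four conical 1.5 mL microcentrifuge tubes, each holding 100 µL of your heparinized blood and five larvae. Leave them in the bath at 35°C until morning. Write down the start and finish times, because nobody has established the ideal duration. Avoid crowding the tubes or cutting the night short, as neither change has been validated.

On day 15, draw off the blood, give the larvae three washes in phosphate-buffered saline, and dry them on tissue. Move each swollen larva to a separate tube with two lid holes, sealed on the inside with breathable tape, and put it back in the cabinet. Offer those still unfed another meal after a week.

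Express feeding and mortality as fractions of all twenty larvae, and moulting as a fraction of those that fed. Allow for losing something like one in ten, and for some fed larvae failing to moult. Experience with the method is limited, so see nymphs in your own tubes before scaling up, while watching the age of the remaining larvae.

Book the feeder for those nymphs. Give groups of five an hour over 1.5 mL of blood at 37°C. Coat their side of the Parafilm with lipids extracted from acaricide-free dog hair in 2:1 chloroform and methanol, evaporate all solvent, and keep to one donor. For this first nymphal meal, perforate the film with a 23-gauge needle.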